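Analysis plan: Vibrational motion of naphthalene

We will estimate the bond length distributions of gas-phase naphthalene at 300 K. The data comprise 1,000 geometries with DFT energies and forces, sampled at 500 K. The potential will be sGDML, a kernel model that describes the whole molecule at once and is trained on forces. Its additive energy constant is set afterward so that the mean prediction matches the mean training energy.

We considered whether the energy reference needs special treatment. It does when a body-ordered linear potential, such as ACE, is fitted to energies and then used beyond its data. In those models the interactions vanish at separation, so a mean-based one-body term assigns free atoms the molecule's energy, and unsampled barriers can become spurious drops. Fixing the one-body terms to isolated-atom energies guards against this.

Our model has no body-ordered decomposition, and its constant is added after fitting. Changing that constant would shift every energy equally, leaving all forces and trajectories untouched. We will therefore retain the standard offset and proceed as follows.

1. We will divide the geometries into training, validation and test sets by trajectory block, to limit leakage between neighboring frames.
2. We will select the kernel length scale on the validation set and report energy and force errors on the test set.
3. We will run dynamics at 300 K and recompute a sample of frames with DFT.
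4. We will report the distributions with uncertainties from block averaging.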